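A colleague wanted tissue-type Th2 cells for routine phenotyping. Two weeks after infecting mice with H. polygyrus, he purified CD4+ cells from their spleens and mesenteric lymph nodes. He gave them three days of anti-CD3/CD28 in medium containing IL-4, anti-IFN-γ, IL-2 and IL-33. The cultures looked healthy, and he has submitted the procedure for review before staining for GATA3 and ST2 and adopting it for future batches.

ST2+ cells arise in these cultures in two stages: infection primes Th2 cells, and IL-33 with IL-2 then moves them toward a tissue state. His cells had completed the first stage at harvest. Renewed stimulation through CD3 and CD28 suppresses the second, for reasons still unknown. He should expect ample GATA3, but a lower percentage and count of ST2+ cells than the two cytokines alone would give.

The next batch should omit the activating antibodies, along with the unneeded IL-4 and anti-IFN-γ. He should prepare RPMI 1640 with 10% FBS, 2 mM glutamine, 100 U/mL penicillin/streptomycin, 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Each well of an uncoated 12-well plate receives 600,000 total CD4+ cells in 1.2 mL for five days.

His original condition and IL-2 alone make useful controls. Absolute GATA3+ST2+FOXP3− numbers should decide between them, supported by supernatant amphiregulin. Merely shortening antibody exposure is untested, so he would need to compare any brief pulse with antibody-free wells before relying on it.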